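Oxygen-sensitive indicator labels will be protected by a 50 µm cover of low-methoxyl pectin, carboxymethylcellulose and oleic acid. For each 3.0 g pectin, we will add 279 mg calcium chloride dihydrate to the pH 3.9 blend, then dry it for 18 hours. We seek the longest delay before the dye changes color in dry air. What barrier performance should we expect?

Review: Possibly less than these polymers can deliver. The plan adds a salt near the pKa of the groups that it must link. Under those conditions, a small pH shift changes the supply of charged binding sites considerably. Here chloride brings the pH to about 3.5, where half of pectin's carboxyls are protonated. The labels may turn early, and the authors would blame the pectin.

The same calcium with a weakly basic counter-ion can give lower oxygen permeance, probably because more carboxylates join the network. I recommend 354 mg calcium propionate, or 334 mg acetate monohydrate, aiming for pH 4.4–5.0. Any gain will likely be under sixfold, and not every laboratory finds one. Verify it against replicate chloride films in dry gas, correcting for thickness, before promising a label lifetime.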